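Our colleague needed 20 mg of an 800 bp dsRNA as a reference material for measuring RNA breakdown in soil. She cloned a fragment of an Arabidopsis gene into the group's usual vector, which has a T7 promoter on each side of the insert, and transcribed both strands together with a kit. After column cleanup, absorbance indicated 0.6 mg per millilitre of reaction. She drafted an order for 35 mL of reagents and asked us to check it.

The most valuable step is to rebuild the template so that its promoters face outward, each transcribing its own target copy. Her arithmetic is sound, but her vector drives polymerases toward one another, where they probably interfere. Separating them should give roughly three to seven times as much dsRNA from the same volume.

From left to right, the new insert needs three leftward terminators (for example T7, rrnB T1 and T7), the target, a leftward T7 promoter, a spacer of about 225 bp, a rightward T7 promoter, the target again and three rightward terminators. A longer spacer offers no reliable advantage. Both targets must have sense on the top strand, or the promoters will make identical strands that cannot form the duplex. If the repeats hinder synthesis, she can assemble the halves separately. She should verify both in the final clone.

Next, she should linearize in the backbone. Cutting at the outer target ends would retain the layout's yield advantage but give more apparent multimers, which matters in a reference material. Her pilot should use 250 fmol of template per 20 µL for two hours at 37°C, followed by DNase, RNase T1 and purification. RNase T1 removes the uneven single-stranded tails left by tandem terminators, and their purity benefit depends on it.

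Only then should she measure yield:

dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).

A native gel will show apparent multimers as slower bands and shortened duplexes as faster ones. She should multiply her yield per millilitre of reaction by the full-length fraction, then divide 20 mg by that figure to find the production volume.

The evidence covers few targets and conditions, and longer incubation might narrow the gap. Running her original template beside the pilot, with identical trimming and cleanup, will show her actual saving.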